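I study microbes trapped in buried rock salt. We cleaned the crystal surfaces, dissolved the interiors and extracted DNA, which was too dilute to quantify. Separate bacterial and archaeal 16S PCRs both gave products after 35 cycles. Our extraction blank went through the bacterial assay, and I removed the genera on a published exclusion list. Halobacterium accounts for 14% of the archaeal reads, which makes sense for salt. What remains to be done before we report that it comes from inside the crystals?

Test your blank with the archaeal primers, and sequence it even if no band appears. Archaea can turn up in extraction blanks, but your bacterial assay cannot clear them, and exclusion lists largely overlook them because they come from bacterial surveys. Salt tolerance does not establish where this DNA originated.

Treat your dissolving water and a no-template control likewise. Compare exact Halobacterium variants across the unfiltered libraries. Those recurring in crystals and missing from controls probably came from the salt. Those comparably represented in controls are possible contaminants, although you should check for spillover from neighbouring samples.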